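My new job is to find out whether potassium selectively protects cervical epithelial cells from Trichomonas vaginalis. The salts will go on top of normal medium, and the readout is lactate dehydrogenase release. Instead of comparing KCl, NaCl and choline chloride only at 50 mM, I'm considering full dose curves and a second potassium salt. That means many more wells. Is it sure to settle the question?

No, because the curves may overlap too much to call. Still, 50 mM alone could mislead me. With Entamoeba histolytica on human epithelial cells and macrophages, the control salts themselves protect, and nobody knows why. Near saturation, NaCl can almost equal the more potent KCl, so a selective effect looks nonspecific. I can't assume that happens with Trichomonas, so I'll check before spending the wells.

First I'll run all three salts at 12.5 and 50 mM against no addition. Salt-matched wells without parasites will reveal toxicity, and salt-matched detergent wells will reveal readout interference. If KCl protects and the controls leave killing unchanged, one dose is enough. If nothing protects, I'll try higher potassium by isotonic substitution before rejecting efflux.

If a control protects, I'll continue as follows.

1. I'll titrate all three salts from about 3 to 50 mM in each cell type I use.
2. I'll include potassium sulfate at half the KCl molarity, which supplies equal potassium without chloride, and plot it by potassium concentration.
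3. I'll add salts just before the parasites and set killing without additions to 100%. The amoeba assay is read at 60 minutes, so I need to check that this gives enough killing here.
4. I'll make sure the fitted curves follow the points, then compare half-inhibitory concentrations and their confidence intervals.

Osmotically matched sorbitol is the first thing to try for a purely osmotic effect. Even clean separation won't establish a host mechanism, since the parasites sit in the same salts. For that I'd silence host channels, or pretreat the monolayer with micromolar blockers for 30 minutes and wash twice before challenge.

I'll start with the two-dose plate. If titration follows, I'll claim selectivity only if both potassium salts have similar potency and the controls need clearly more.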